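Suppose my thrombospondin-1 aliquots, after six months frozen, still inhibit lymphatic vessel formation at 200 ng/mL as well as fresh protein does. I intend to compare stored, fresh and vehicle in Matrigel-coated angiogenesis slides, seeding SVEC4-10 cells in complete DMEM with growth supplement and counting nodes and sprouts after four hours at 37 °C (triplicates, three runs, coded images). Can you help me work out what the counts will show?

If the stored protein has kept its activity, stored and fresh wells should both have fewer nodes and sprouts than vehicle, by about the same amount. SVEC4-10 cells form networks quickly on Matrigel, so at four hours you should see connected cords in vehicle wells and a sparser, more broken network with either preparation.

What could blur this is the medium, since serum contributes some thrombospondin-1 of its own, and the supplement and Matrigel supply factors that encourage network formation. To mislead you, these would have to mask the added protein so completely that stored and fresh matched only because neither had a visible effect. But all wells share that background, you are starting from a dose at which fresh protein inhibits, and the fresh-versus-vehicle comparison confirms that response in every run. Four hours is also too short for differences in proliferation to contribute much.

Average the triplicates, express each treatment relative to its own run's vehicle, and treat the three runs as your replicates. Report the stored-minus-fresh difference with its confidence interval, which shows how closely you can say they match. The size of the inhibition can't be predicted from the dose alone, and raw counts will probably vary between runs more than the pattern does.

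The straightforward expectation holds: vehicle will be highest, with stored and fresh similarly reduced, supporting continued use of your aliquots at 200 ng/mL.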